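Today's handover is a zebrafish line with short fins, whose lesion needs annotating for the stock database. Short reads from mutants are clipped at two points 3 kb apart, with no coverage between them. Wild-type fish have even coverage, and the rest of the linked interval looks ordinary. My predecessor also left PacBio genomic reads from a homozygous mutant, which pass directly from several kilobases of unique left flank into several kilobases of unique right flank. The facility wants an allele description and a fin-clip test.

My first reading is a deletion. I would distrust clipping positions if they might come from sequence the reference lacks, since such reads can collect on a lookalike repeat at an undamaged locus. But the PacBio molecules span this change with unique anchors on both sides and nothing extra in between. That settles its location, and there are no outlying clusters to explain. Routine deletion annotation will do.

I will take the endpoints from the split reads, confirm that they agree with the long-read junction, and record any microhomology. Next I will check which exons are removed and whether the reading frame survives.

For fin clips, I will use one common flanking primer, one inside the deleted stretch and one beyond its far end, giving short products of distinct sizes for the two alleles. I will try them on known wild-type, heterozygous and mutant fish, then check segregation in a family.

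The database entry can state a 3 kb deletion with its coordinates. Showing that it shortens the fins would need a rescue or an independent allele.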